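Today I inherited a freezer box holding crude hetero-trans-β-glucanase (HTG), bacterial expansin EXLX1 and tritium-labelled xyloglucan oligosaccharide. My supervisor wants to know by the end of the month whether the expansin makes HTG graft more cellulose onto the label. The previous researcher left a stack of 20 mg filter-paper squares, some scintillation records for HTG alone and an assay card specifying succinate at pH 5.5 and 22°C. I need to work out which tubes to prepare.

An enzyme's best pH need not be the pH at which expansin helps it. For this pair, I should expect the clearest boost around 4.5, a smaller one at 6–6.8 and possibly none at 5.5. If I simply follow the card, I could wrongly tell my supervisor that EXLX1 does nothing.

So my first run will cover 4.5, 5.5, 6.0 and 6.8. At each value, three squares get 0.4 µg expansin and three get its buffer, and I will duplicate the layout for NaOH-pretreated paper. These crude stocks could shift the pH, so I will measure it in larger mock mixes. I also need a pilot lasting up to 24 hours to find a linear window for all four.

After alkali washing and counting, I will subtract dead-enzyme blanks and tabulate differences beside ratios, since weak baselines flatter ratios. Any responsive pH gets dose, expansin-only, excess-albumin and soluble-donor controls. Using only 4.5 is tempting, but the evidence is too thin to assume that my preparations peak there.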